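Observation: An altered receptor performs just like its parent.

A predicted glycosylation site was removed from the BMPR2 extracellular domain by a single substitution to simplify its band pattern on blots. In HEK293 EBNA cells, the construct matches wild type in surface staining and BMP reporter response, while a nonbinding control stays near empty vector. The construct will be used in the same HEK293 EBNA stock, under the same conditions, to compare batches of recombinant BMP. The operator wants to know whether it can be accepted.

Interpretation: No fault is indicated. Results from a production line can mislead when they are used to declare a variant normal in other cells, such as a patient's endothelium. There is some evidence that these lines can hide defects, perhaps by folding marginal receptors well, so that kind of claim needs confirmation in non-production hosts. This construct, however, will do its job in the very cells in which it was tested. Any help they give it will also be present during routine use.

What to do: Complete the usual acceptance checks.

1. Confirm that the DNA dose is below saturation and that added BMP raises the signal clearly above serum-starved, unstimulated wells.
2. Adjust the readings for transfection efficiency and express activity as (variant − empty vector)/(wild type − empty vector).
3. Check that activity and the dose response to reference BMP meet your normal limits across independent transfections.

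If they do, accept the construct and begin comparing batches. Record it as validated for this line and assay. Testing in other cell types is unnecessary.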